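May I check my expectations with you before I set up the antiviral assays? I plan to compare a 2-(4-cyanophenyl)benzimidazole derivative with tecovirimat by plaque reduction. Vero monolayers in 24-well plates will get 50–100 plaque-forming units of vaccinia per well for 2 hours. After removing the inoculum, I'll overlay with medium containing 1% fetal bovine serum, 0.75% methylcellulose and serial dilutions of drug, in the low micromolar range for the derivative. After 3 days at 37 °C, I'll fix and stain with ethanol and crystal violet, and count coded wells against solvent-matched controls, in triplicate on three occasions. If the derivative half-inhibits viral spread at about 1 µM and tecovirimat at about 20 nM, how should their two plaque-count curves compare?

Tecovirimat blocks virion wrapping and spread, while infectious virus still forms inside cells, so my first thought is whether you'd just get smaller plaques without getting fewer. But a visible vaccinia plaque needs several rounds of spread over those three days. With spread blocked, foci stay too small to score by crystal violet, so counts will fall, and a consistent size cutoff handles the borderline ones.

I'd expect two descending sigmoid curves, with tecovirimat's roughly 50-fold to the left, or 1.7 log units. The midpoints should be around 20 nM and 1 µM, though the slopes needn't match. Run tecovirimat from about 1 nM to 1 µM to capture both plateaus.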